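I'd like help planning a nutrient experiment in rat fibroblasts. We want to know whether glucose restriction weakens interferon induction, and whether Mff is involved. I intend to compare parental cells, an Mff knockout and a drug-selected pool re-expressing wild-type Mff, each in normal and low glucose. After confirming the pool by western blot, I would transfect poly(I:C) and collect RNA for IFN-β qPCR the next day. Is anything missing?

First show that your pool restores IFN-β induction in normal glucose. In knockout mouse fibroblasts, stable wild-type Mff can be expressed yet inactive in this response, because its AMPK site S146 (isoform 8 numbering) is heavily phosphorylated. Whether rat cells do this is an open question, but such a pool could look insensitive to glucose simply because it has little response to lose.

1. Plate parental cells, empty-vector knockouts and the pool in normal medium, including unstimulated wells of each.

2. Transfect 1 µg/mL low-molecular-weight poly(I:C) and collect RNA at 8 h. In mouse cells the wild-type response subsides afterward, so a next-day harvest can conceal the deficit. Confirm that your knockout has one.

3. Calculate IFN-β induction over unstimulated wells. Keep the pool if it is clearly above the knockout and heading toward parental levels. Neither a band nor mitochondrial fragmentation substitutes for this.

4. If it fails, blot for phosphorylated and total Mff. For high and low references, try parental cells given 2 mM AICAR or 20 µM compound C, respectively, for 2 h.

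5. Replace a failed pool with transient, unselected wild-type Mff, which rescues mouse cells. Bring total DNA to 1.25 µg per well of a six-well plate with empty vector, and repeat the induction test.

6. Run both glucose conditions with the validated cells, giving each condition its own unstimulated baseline and a parallel phospho-Mff blot.

Stable S146A also rescues mouse cells, but it would be a poor sole control for you. It removes a site through which energy stress acts, and it blunts the normal suppression of the response by oligomycin. Use whichever wild-type add-back passes as your main rescue, and include the corresponding alanine mutant as a separate arm to ask whether low glucose acts through that site.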